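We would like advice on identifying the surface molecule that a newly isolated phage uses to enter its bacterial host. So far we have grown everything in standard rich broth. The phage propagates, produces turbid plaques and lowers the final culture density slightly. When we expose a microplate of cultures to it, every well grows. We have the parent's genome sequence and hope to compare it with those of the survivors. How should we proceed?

Find a medium in which the phage visibly clears the parent, and use it from preculture through final validation. Growth conditions can change how much receptor cells expose. If they expose too little, sensitive cells survive and outnumber the rare mutants, so sequencing your present survivors may reveal nothing.

1. Compare your broth with a defined medium that supports the host. For a pseudomonad, try MOPS with 20 mM acetate, calcium and iron. Inoculate exponential cells grown in each medium at 10⁵ CFU/mL, with and without phage at a multiplicity of infection (MOI) of 1. Record optical density for 24 hours at the host's growth temperature.
2. Divide the area under each infected curve by that of its uninfected control. Choose a medium with a low ratio and obvious clearing. If neither qualifies, try other conditions before going further.
3. Grow independent cultures in the chosen medium to an OD600 of 0.5. Dilute and dispense into 90 wells, each holding 10⁴–10⁵ cells and 10⁸ PFU in 200 µL. Seal and shake, allowing 36–48 hours in minimal medium.
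4. Count the clear wells, K. With N cells per well, mutant frequency is −ln(K/90)/N. Adjust N until K is 20–80. If all wells still grow, retest the survivors. Resistant ones suggest too many cells, whereas sensitive ones suggest unsuitable conditions.
5. Streak independent survivors three times, confirm resistance and sequence them beside the parent. Stay in the chosen medium, because in rich broth even the parent may look resistant.
6. Measure free phage after ten minutes of adsorption at MOI 0.01. Receptor mutants should leave nearly all of it unbound, unlike the parent. Complementation should restore both adsorption and plaquing.

The evidence for this effect comes from few phages, and other labs' results are mixed. Minimal medium is not always better, so treat the first two steps as the test for your own system.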